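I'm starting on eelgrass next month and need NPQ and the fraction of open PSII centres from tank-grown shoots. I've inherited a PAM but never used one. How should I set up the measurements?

Use a dark measurement followed by steady actinic light. Wipe epiphytes from the middle of the second-youngest leaf and clip it, submerged at tank temperature, at a fixed fibre distance. Check which parts are waterproof, and zero on seawater alone.

Dark-adapt for 30 minutes, then record Fo with weak measuring light and Fm with a 0.8-second saturating pulse that reaches a plateau. Healthy Fv/Fm is around 0.75 to 0.80.

Without moving anything, apply growth-level light until fluorescence settles, usually five to ten minutes. Record F and Fm′, then Fo′ under five seconds of far-red alone. Without far-red, use Fo′ = Fo/(Fv/Fm + Fo/Fm′). Repeat at higher intensities.

NPQ is Fm/Fm′ − 1, and the open fraction is qL = [(Fm′ − F)/(Fm′ − Fo′)] × Fo′/F. Practise on spares, then measure six or more shoots per treatment at a consistent time of day.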